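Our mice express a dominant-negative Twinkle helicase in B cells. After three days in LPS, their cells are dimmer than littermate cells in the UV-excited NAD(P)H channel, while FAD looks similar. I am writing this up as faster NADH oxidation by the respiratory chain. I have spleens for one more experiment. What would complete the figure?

Test that conclusion first, because these cells may respire less. When mitochondrial DNA replication is chronically impaired, activated B cells can retain near-resting NAD(P)H. This raises FAD/(NAD(P)H+FAD), whereas acute inhibition lowers it.

Run resting and activated cells of each genotype, equilibrated for 45–60 minutes with or without glucose. At constant temperature, record both median signals in matched subsets and calculate the ratio. Look for a missing activation gain in NAD(P)H.

Next comes the key test. Add oligomycin, titrating around 10 µM, and follow NAD(P)H to a plateau. Active respiration predicts a clear rise, while a deficient chain barely responds. About 5 µM FCCP should undo the rise in controls. Separately, feed starved cells 10 mM glucose. An NAD(P)H increase shows that they still use it, and a strong mutant response may narrow your gap.

Evidence for this reversal is thin and varies between labs, so check it against your littermates and measure oxygen consumption before writing the legend.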